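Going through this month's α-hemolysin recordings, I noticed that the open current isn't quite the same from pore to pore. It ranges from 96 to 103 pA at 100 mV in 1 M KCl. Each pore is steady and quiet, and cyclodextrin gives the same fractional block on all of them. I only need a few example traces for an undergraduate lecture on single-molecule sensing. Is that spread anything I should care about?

No, that's normal. About 100 pA is what you'd expect from α-hemolysin under those conditions, and a spread of 3 to 4% either way can come from small differences between pores, electrode offset and room temperature (roughly 2% per degree). Quiet baselines and matching fractional blocks indicate healthy pores.

For the lecture:

- Pick your cleanest trace and show a stretch with five to ten clear events, plus one expanded event.
- Label the open and blocked levels, and add current and time scale bars.
- Show the same pore before cyclodextrin addition, if you have it, so students can see what the molecule does.
- If you compare pores side by side, divide each trace by its own open current so the levels line up.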